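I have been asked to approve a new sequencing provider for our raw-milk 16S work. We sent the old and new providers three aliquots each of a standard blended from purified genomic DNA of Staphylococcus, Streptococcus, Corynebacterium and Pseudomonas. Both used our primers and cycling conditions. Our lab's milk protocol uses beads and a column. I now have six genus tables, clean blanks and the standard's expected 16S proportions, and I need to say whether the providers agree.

Those genera make me think about lysis. When the input is a milk pellet, beads alone can leave Staphylococcus and Streptococcus under-represented and diversity low, with no warning from yield. That is when I would use lysozyme and mutanolysin, then proteinase K, before beating. Reports differ, so I would verify the benefit on divided milk samples.

This standard, however, began as purified DNA. Neither provider had any cell walls to break, so digestion and beating intensity have no bearing on these tables. I can make the usual comparison.

I will process all six read sets through one pipeline and compare them at equal depth. For each, I will set the genus proportions beside the expected values and calculate effective Shannon diversity as exp(−Σ p ln p), where p is each genus's share. If the providers differ no more than their own replicates do, and both meet the standard's tolerance, I will approve the switch. If they disagree, I will ask about amplification, library preparation and sequencing.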